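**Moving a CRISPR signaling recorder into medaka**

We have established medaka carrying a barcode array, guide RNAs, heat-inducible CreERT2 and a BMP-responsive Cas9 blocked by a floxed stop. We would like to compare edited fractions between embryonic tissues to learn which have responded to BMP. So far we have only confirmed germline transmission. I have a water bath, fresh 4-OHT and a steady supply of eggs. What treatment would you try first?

**Best answer:** I would use a thermocycler. Excision is permanent, which makes a few water-bath shocks seem enough, but each burst of CreERT2 probably converts only a few cells. As a rough guide for zebrafish brain, expect a fifth of barcodes edited with one shock, scarcely more with three spread out, and four fifths with a long pulse train, at no obvious cost in survival.

The zebrafish recipe starts with 35 minutes at 37°C eight hours after fertilization, followed by 10 µM 4-OHT overnight at 28.5°C. At 24 hours, embryos go individually into PCR tubes holding 100 µl of that solution. They receive 16 cycles of 25 minutes at 37°C and 45 at 28.5°C, with lid heat off and fresh drug after four cycles. At about 48 hours, they get four final hours of drug in dishes before washing.

That schedule has slim support even in zebrafish, and medaka develop more slowly, so match stages and pilot heat tolerance. Sequence single-shock and cycled drug-free controls too. Pulsing enlarges deletions, so preserve small products during cleanup.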